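Dear colleague,

When does a high score mean something other than its label? In choice experiments, picking the poorer option counts as exploring. Yet after the payoffs switch, a person who merely sticks to an old habit earns those same points.

Similarly, disease genes appear remarkably wired beside random genes, partly because they belong to cellular functions with unusual wiring. In each case a passenger trait moves the score. That brings me to your plan.

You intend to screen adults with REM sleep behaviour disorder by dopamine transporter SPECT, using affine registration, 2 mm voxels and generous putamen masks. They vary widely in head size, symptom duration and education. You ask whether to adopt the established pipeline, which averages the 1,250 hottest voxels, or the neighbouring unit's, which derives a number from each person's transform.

You will hold differently built people to one threshold, so anything about their build that lifts the score will look like health. Your passenger is a small head. Its striata are stretched too far, a fixed count catches only the bright middle, and early loss can be missed.

Take the neighbours' route, provided it uses round(1250 × DET^0.6) voxels, with DET the native-to-template determinant. The exponent arises because striatal volume grows as only intracranial volume^0.4, leaving 0.6 uncancelled by registration. Check that your smallest heads give the largest DET. Finally, rebuild your threshold from normal scans processed this way, since their ratios will be roughly 10% lower.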